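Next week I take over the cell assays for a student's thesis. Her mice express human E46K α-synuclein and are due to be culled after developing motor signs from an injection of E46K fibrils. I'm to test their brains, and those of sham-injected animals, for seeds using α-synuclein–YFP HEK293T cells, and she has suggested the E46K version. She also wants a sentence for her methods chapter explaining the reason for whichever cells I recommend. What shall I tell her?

Her suggested cells miss these brain seeds, whereas full-length E46K,A53T cells detect them. That observation is the justification she can write down, because the mechanism is unknown. Perhaps cell division dilutes slow-growing aggregates and A53T helps them keep pace. The E46K line could instead just be insensitive, or A53T could alter which folds are accepted. Since the double mutant misses some other seeds, I'll compare it with E46K, wild-type and A53T cells on aggregate-confirmed and sham brain before accepting negatives. My recommendation is E46K,A53T.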